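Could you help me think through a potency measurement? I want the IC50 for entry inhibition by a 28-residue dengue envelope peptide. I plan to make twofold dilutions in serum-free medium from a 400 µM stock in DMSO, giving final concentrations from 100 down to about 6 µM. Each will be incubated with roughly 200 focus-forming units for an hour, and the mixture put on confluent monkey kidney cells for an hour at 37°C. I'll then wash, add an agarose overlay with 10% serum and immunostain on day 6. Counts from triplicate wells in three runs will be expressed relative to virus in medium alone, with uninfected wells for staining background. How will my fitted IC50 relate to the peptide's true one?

The solvent matters most here. Reaching 100 µM from a 400 µM stock is only a fourfold dilution, so the top mixture contains 25% DMSO. The series then carries 12.5%, 6.3%, 3.1% and 1.6%, while the reference contains none.

Cells generally tolerate about 0.5 to 1%. An hour at 12.5 to 25% in serum-free medium, followed by the osmotic shock of washing, is likely to injure or detach them, and the preceding hour can damage the viral envelope. A few percent may also alter entry. All of this changes in step with peptide dose, so even an inactive peptide could give a convincing inhibition curve. Uninfected wells report only staining background, and regrowth by day 6 could conceal the injury.

Adsorption of peptide to plastic would bias the result the other way, but is probably minor at these micromolar concentrations. The serum and agarose arrive after entry and are shared by all wells.

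The fitted IC50 will most likely be lower than the true one, overstating potency, and may largely describe DMSO. Use a stock of about 20 mM if solubility allows, or an aqueous one, hold DMSO at 0.5% or less equally in every well, and normalise to matched vehicle. Check cell viability after the same exposure.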